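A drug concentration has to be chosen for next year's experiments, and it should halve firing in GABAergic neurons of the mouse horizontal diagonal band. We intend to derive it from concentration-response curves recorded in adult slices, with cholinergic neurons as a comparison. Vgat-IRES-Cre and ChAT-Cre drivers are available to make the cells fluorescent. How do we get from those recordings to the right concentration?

Most people would cross each driver to a reporter and average the fluorescent cells. But recombination is permanent, so a cross records Cre activity at any age. If it labels G noncholinergic GABAergic cells and C cholinergic cells, unbiased patching gives:

f = C/(G + C)

Mean response = (1 − f) × GABAergic response + f × cholinergic response.

The error is therefore f times the difference between the two responses. More recordings cannot shrink it, so we must reduce f.

A Vgat-IRES-Cre cross can label most cholinergic neurons here, on evidence limited to a ZsGreen reporter. Cre-dependent AAV given to adults reports only activity after injection and labels very few, making f small. ChAT-Cre crosses usually match virus for specificity, so either serves for the comparison.

Since labs get differing results, stain your own mice for ChAT at the recording age and site. Estimate f as double-labeled cells divided by fluorescent cells. Expect it to be near zero with Vgat virus, and require roughly 0.9 or more with ChAT-Cre, otherwise changing method and restaining. Then read the concentration from the curve for virally labeled Vgat cells.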